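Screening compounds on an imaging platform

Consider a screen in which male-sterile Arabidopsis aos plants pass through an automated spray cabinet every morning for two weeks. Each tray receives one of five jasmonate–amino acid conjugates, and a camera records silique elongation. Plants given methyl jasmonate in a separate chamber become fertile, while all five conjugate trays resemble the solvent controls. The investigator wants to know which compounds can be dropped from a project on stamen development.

Run JA-Ile through the same cabinet, at the same dose and schedule, before dropping anything. Although it is the established hormone, expect almost no seed. Methyl jasmonate is volatile and rescues reliably, whereas polar conjugates probably struggle to reach anthers within closed buds. A screen that misses JA-Ile cannot eliminate its relatives, even if they turn up in flower extracts. The evidence is limited, so let this control judge your own formulation. If it fails, record all five compounds as unresolved, and rescreen only with a delivery route that lets JA-Ile restore fertility reproducibly.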